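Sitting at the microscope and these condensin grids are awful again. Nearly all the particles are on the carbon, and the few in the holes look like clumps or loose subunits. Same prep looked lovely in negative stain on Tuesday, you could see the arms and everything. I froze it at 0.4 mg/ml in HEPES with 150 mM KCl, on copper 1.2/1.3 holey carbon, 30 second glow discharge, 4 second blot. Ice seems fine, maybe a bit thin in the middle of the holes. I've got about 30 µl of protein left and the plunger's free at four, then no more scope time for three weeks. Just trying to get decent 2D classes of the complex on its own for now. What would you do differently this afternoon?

I'd use a continuous support film and lightly crosslink half the sample. Your condensin is probably sticking to the carbon, while whatever reaches the holes breaks up at the air-water interface.

- Borrow grids with 2 nm continuous carbon, since the complex already behaves on carbon in stain. Glow discharge gently for about 10 seconds, apply 3 µl at 0.05 to 0.1 mg/ml, and wait 30 seconds. Graphene oxide also works, but skip your usual glow discharge.
- Crosslink 15 µl with 0.05% glutaraldehyde for 10 minutes on ice, then quench with 50 mM Tris. Spin both samples for 10 minutes, and check in stain if there's time.
- Blot for 2.5 to 3 seconds, because thin ice can exclude a complex this large.
- If you can't find support grids, use undiluted crosslinked protein and apply it twice, blotting in between, so the first drop saturates the carbon. Try one with about 0.05% octyl glucoside.

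Aim for six grids: two native and two crosslinked on support, plus the two holey ones. Screen the crosslinked support grids first, including thicker ice near the hole edges, and collect on the first good one. The flexible arms may blur in 2D even when intact.

If today's session runs out, store the grids and use the three weeks to try GraFix, checking it in stain.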